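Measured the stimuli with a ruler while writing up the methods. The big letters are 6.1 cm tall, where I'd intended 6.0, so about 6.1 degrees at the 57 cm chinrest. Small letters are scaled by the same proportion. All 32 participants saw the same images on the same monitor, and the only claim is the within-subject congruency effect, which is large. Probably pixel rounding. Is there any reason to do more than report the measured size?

No, reporting the measured size is all you need to do. The difference is under 2%, the proportions of big and small letters are preserved, and everyone saw the same images. Because it applies equally to congruent and incongruent trials, it cannot account for your congruency effect. Your conversion is also right, as 6.1 cm at 57 cm subtends about 6.1 degrees.

You could write, "Viewed from a chinrest at 57 cm, the global letters were 6.1 cm tall (approximately 6.1 degrees of visual angle)." Give the small letters' actual size in the same way. Pixel rounding is plausible, but you don't need to establish the cause, or mention the intended 6.0 cm unless you preregistered it, in which case a brief note covers it.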